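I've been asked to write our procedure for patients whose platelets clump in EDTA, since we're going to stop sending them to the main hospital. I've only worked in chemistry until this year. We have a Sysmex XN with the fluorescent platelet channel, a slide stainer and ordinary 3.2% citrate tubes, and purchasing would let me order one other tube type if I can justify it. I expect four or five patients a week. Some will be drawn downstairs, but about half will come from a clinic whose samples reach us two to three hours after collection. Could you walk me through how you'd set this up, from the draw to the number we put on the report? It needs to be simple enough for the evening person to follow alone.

I'd order magnesium sulfate tubes (Sarstedt S-Monovette ThromboExact) and use them at both sites. Your justification is that citrate counts often fall during a two to three hour delay, while magnesium, kept still, prevents clumping in most of these patients and needs no dilution correction.

1. Flag known clumpers so that EDTA and magnesium tubes are drawn together. Fill to the mark, invert gently eight to ten times, and record the time.
2. Keep tubes upright and still at room temperature, racked for the courier and never on a mixer. Refrigeration encourages clumping, and a few hours of even gentle rotation can lower a magnesium count as much as a citrate one.
3. Run on arrival, with a provisional four-hour limit. Invert just beforehand and select PLT-F. Use the EDTA for the rest of the CBC, checking that clumps haven't inflated the white count.
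4. Stain a film from the magnesium tube, even without flags, and check the feathered edge and sides, including for clumps of just three or four platelets. PLT-F cannot correct for clumps.
5. If the film is clear and fits the count, report the PLT-F result with "Platelets counted in magnesium sulfate because of EDTA clumping."
6. If clumps remain, report "Platelets clumped, accurate count unavailable," with a film estimate if possible. Arrange a redraw downstairs in magnesium and citrate, run immediately. Phone the clinician if the count could be critically low or is needed urgently.

Citrate is your backup for downstairs draws. Use a full tube, keep it off the mixer, count immediately, check a film, and multiply by 1.1. If everything clumps, try a fresh sample kept at 37°C from collection, and keep the hospital as a last resort.

Before going live, compare magnesium with EDTA in about 20 patients who don't clump, including some low counts, and try several known clumpers. Rerun at two and four hours, including tubes sent by the clinic courier, since the ride may agitate them. Agree on limits with your director first, such as 10%, since magnesium can read slightly low.

For the evening person, put the steps on a bench card with photos of clear and clumped films and a number to call.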